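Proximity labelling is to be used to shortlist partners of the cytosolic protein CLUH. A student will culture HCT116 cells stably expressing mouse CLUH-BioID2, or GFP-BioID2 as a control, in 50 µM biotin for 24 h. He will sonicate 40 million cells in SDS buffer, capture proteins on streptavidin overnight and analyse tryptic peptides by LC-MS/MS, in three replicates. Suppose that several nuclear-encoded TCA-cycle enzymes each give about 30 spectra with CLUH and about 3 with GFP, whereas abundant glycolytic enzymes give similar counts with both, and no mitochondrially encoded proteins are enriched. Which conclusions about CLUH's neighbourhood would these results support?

The results would support selective proximity between CLUH and these nuclear-encoded mitochondrial enzymes, most plausibly while they are being translated or awaiting import. They belong on the shortlist, although labelling does not establish direct binding.

The roughly tenfold enrichment over GFP is substantial if consistent across the replicates. It could reflect greater overall labelling by the CLUH fusion, but abundant glycolytic enzymes would then rise too, and they do not.

Finding matrix enzymes with a cytosolic bait does not require CLUH to enter mitochondria. These enzymes are made on cytosolic ribosomes, where they can pass within BioID2's labelling radius of roughly 10 nm. The covalent biotin tag stays on after import, so labelled protein accumulates over 24 h. Lysis in SDS also prevents them from being recovered simply as members of intact complexes.

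The lack of enrichment of mitochondrially encoded proteins fits this picture, though it adds only modest support because these hydrophobic proteins are hard to detect. CLUH's neighbourhood therefore probably includes newly made mitochondrial precursors in the cytosol.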